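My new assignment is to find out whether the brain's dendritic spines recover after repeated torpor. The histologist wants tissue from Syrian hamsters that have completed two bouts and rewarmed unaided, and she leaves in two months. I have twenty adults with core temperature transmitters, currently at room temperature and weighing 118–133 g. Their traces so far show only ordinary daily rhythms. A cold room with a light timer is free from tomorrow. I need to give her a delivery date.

Her date depends on when hibernation starts. Cold, short days and plentiful food would take about three months. Syrian hamsters are facultative hibernators, though, and shortage can bring onset forward to about one month. Here is my plan.

1. I will confirm that our approval covers food restriction in the cold, since animals that cannot arouse may die. I will also check that underfeeding would not confound her comparison. If it would, this route is unsuitable.
2. On days 0–20, they will live singly at 5 °C with eight hours of light and normal feeding. Water stays available throughout. Trimming this stage risks animals that enter torpor but stop cycling, probably because brown fat needs time to develop.
3. I want them at 115–135 g when restriction starts, as those above 140 g often hibernate poorly. About 8–10 g of food daily, adjusted individually, can control weight beforehand.
4. I will remove hoards while preserving nests, then give 10 g on day 21, 5 g on day 22 and 3 g daily thereafter. A hidden store would undo this crucial step.
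5. It is unclear whether that ration should be chow or sunflower kernels, which supply about 11 and 17 kcal respectively. I will pilot one, judging weight loss, onset and successful arousals.
6. I will log core temperature at least every 90 minutes and score entry separately from sustained cycling. Only deep torpor ending in spontaneous rewarming counts toward her two bouts.
7. Each day I will watch torpid animals breathe for about five minutes. The vet and I will agree on weight-loss and bout-length limits for rewarming and refeeding, and undetectable breathing means an immediate call.

Onset should come around day 31, so I will offer her weeks six to seven. That is provisional, because the timings come from a single laboratory.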